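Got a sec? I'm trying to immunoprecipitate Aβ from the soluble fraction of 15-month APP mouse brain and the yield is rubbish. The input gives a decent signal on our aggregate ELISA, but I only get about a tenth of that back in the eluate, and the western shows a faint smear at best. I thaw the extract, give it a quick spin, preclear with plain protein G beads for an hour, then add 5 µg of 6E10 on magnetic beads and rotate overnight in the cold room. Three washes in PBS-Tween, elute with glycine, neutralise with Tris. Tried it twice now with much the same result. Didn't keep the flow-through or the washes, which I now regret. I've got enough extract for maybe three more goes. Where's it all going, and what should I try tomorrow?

My best bet is that much of it is still on the beads. Aggregates bind through many epitopes at once, so glycine releases them poorly. Whatever does come off may be partly dissociated by the acid, and your aggregate ELISA won't see monomer. Any 6E10 that co-elutes could also compete in the assay. If you still have the old beads, heat them in sample buffer and blot that first.

The next possibility is poor capture, since soluble APP fragments also bind 6E10 and can use it up. More antibody or an Aβ N-terminus-specific one such as 3D6 should help. Third, aggregates may be pelleting in your quick spin or sticking to the preclear beads, especially if you measured the input before those steps. A "soluble" fraction made at around 16,000 g can still hold large particles, probably including plaque fragments, so if the spin costs you signal, drop it and mix well instead.

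Tomorrow, split one aliquot between 6E10 and control IgG in low-bind tubes, skipping the preclear. Save samples before and after the spin, plus the flow-through and washes. Divide the washed beads, heating half directly in LDS sample buffer at 95°C for five minutes. Elute the other half with glycine, then heat those beads in LDS too.

Run the ELISA on the inputs, flow-throughs and washes, and blot equivalent proportions of input and eluates. Plenty of Aβ on the post-glycine beads means failed elution. Signal remaining in the flow-through means poor capture, while a drop across the spin or with control IgG means handling losses. If glycine removes the Aβ but the ELISA stays low, suspect dissociation or interference.

The western may also be underselling you. Use a 12% Bis-Tris gel with MES buffer and 0.2 µm nitrocellulose, boil the membrane in PBS for five minutes before blocking, and include synthetic Aβ.

If you only need the amount, elute in 70% formic acid, dry it down or neutralise, and use a total Aβ assay. If you need intact aggregates, try a gentle high-salt elution followed by buffer exchange, or fall back on size exclusion.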